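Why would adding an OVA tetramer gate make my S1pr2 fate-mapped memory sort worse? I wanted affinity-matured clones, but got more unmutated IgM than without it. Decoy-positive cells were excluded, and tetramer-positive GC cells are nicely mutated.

Most likely, the tetramer is enriching memory cells that never entered a GC. S1pr2-CreERT2 also labels activated B cells that become memory directly, mostly as barely mutated IgM cells. These can bind a multivalent probe well, while GC-derived memory tends to leave early and at lower affinity, so often stains weakly. This bias varies and may not hold for OVA, so check it. Your mutated GC cells suggest that the probe and sequencing are fine.

The next possibility is naive contamination. Fate-mapped OVA-binding memory cells are so rare that a few naive binders slipping through the reporter gate can dominate, and the decoy won't remove them.

To distinguish these, index sort one plate of binders and nonbinders, recording reporter, IgM, IgD, CD73, CD80 and PD-L2. Unmutated cells that are reporter-dim, IgD-high and negative for the memory markers call for tighter reporter and singlet gates. Reporter-bright ones suggest GC-independent memory.

For the next sort, take reporter-bright CD38+ GL7- IgM- IgD- cells, then judge tetramer binding relative to surface light chain so that you keep good binders with little receptor. Stain with tetramer before anti-Ig antibodies, and expect to pool mice. This sacrifices unswitched GC-derived memory, which takes a division reporter such as H2B-mCherry to separate, but suits your goal. Later tamoxifen is unlikely to fix the mixture, because GC-independent memory keeps forming throughout the response.

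If yields are too low, sort switched, fate-mapped cells without tetramer and screen their cloned antibodies for OVA binding.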